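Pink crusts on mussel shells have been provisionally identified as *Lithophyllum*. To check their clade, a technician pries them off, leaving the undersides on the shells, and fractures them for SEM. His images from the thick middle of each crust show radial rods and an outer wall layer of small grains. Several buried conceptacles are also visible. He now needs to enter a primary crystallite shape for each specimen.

**1. Should he enter "granular"?**

He should wait. The middle of the crust is perithallus, where primary crystallites often appear granular even when the hypothallus has regular rhomboidal plates. The epithallus is usually misleading too.

**2. With the base gone, how can he get a score?**

He should find a secondary hypothallus, the prostrate cells overgrowing a buried conceptacle's roof near the pore canal. Where filaments meet, he should magnify the outermost wall layer, ignoring radial rods and the grainy lumen lining. He is looking for thin rhomboids about 0.3–0.4 µm across, viewed face-on because their edges mimic rods. He should confirm the shape in several cells and note the tissue. Without any hypothallus, he can try epithallial and meristem side walls, entering "undetermined" if they show only irregular grains.

**3. What could he then conclude?**

Rhomboidal plates with radial secondary rods support Lithophylloideae but do not identify a species. This tissue preference has limited support and mixed results between laboratories, so he should test it on a sequenced specimen.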